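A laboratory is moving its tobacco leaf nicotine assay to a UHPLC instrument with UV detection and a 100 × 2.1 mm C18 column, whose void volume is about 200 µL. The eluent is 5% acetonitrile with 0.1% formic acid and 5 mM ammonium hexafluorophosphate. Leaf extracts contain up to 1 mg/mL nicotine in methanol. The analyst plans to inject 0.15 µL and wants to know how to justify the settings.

Raise the aqueous hexafluorophosphate to about 20 mM, and put the extracts in mobile phase if possible. The reason follows from how the peak forms.

In acid, nicotine is charged and barely retained, so its retention depends on the chaotropic anion. The usual volume calculation gives 0.15/200, or 0.075%, which looks harmless but ignores what the plug contains.

Nicotine at 1 g/L divided by 162 g/mol is about 6 mM. With up to two protons per molecule, that represents up to 12 mM of charge. The plug brings strong solvent and no hexafluorophosphate, while the eluent offers only 5 mM. Shrinking the column changes none of these concentrations. A disturbed local equilibrium is thus a plausible, though unproven, reason why tiny injections give distorted, variable peaks.

If salt and solvent are fixed, scale down the 0.5 µL fallback for a 150 × 4.6 mm column: V = 0.5 × (2.1/4.6)² × (100/150) ≈ 0.07 µL. That is only an estimate, and it may be below the injector's range. Verify whichever option you choose by overlaying six injections of the richest extract and comparing shapes.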